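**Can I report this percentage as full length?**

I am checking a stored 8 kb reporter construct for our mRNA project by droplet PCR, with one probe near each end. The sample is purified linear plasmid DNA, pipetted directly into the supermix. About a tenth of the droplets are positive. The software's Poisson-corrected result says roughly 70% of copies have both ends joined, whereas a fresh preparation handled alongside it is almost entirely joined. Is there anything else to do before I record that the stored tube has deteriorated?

You can go ahead and record it. The usual reason to doubt such a result arises with RNA, which must be reverse transcribed before it can be detected. A missed region, an early enzyme stop or priming at several sites can then make an intact molecule appear partial. That is why both one-step and two-step RNA workflows need checking against RNA of known integrity, especially as labs' results differ for unknown reasons.

Your sample is DNA added straight to the reaction, so there is no reverse transcription to lose the connection between its ends. The ordinary linkage calculation applies. Your occupancy is low, the software has discounted chance sharing, and the fresh preparation shows that both assays work and that handling causes little breakage.

Report roughly 70% linked, with its confidence interval and the fresh control's value beside it. State the probe positions, since the measurement covers only the span between them. The reasonable reading is that the stored DNA has more breaks within that span.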